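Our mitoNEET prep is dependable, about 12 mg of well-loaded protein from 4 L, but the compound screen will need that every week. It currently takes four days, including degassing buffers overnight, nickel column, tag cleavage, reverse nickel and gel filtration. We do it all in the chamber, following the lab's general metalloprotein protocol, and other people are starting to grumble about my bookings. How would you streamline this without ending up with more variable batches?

Take the prep out of the chamber. MitoNEET's [2Fe–2S] cluster is stable in air, and the protein is routinely purified aerobically. Its main weakness is acid, so work cold in something like 50 mM Tris, pH 8.0, with 300 mM NaCl, and check the pH after adding imidazole. That removes both the bookings and the overnight degassing.

Lyse and run the nickel column on day one, cleave during overnight dialysis, then do reverse nickel and gel filtration on day two. Keep those steps initially, since the tag and stray nickel can affect a compound screen.

Validate the change by splitting one lysate between bench and chamber. Compare yield, A458/A280, gel filtration profile and response to a reference compound. Let both samples oxidize in air before comparing, because the reduced cluster absorbs differently and is more resistant to release. Use those results and your past good batches to set acceptance limits.

The biggest gain in consistency will come from making fewer batches. Grow and freeze paste ahead, process 16 L for about a month's supply, and flash-freeze single-use aliquots after checking that one thaws with unchanged assay performance. Scale up the resin and pool several gel filtration runs rather than overloading the column. Reserve some of the first lot as a standard throughout the screen.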